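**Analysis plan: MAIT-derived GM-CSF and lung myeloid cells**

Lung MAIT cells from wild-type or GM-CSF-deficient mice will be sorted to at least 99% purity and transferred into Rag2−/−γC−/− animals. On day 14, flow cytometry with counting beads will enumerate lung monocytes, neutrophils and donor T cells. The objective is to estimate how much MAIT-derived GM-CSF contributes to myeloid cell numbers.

The fourteen days in lymphocyte-deficient hosts allow residual conventional T cells to approach a tenth of the graft. Because they share the donor genotype, their GM-CSF could confound the comparison despite a clean sort.

Recipients will therefore receive intraperitoneal anti-CD4 and anti-CD8, at 0.1 mg each, on days 2 and 5 only. This renders conventional T cells undetectable with little effect on eventual MAIT frequency. CD4+, CD8+ and double-negative MAIT cells remain in the established graft, so gating will cover all three.

For each genotype, a pilot will allocate one sort to treated and untreated hosts. Day 14 endpoints will be tetramer-negative T cells and absolute MAIT subset counts, since percentages could obscure losses. Absent coreceptor staining will prompt a check for antibody masking. Remaining contaminants will require improved sorting or depletion, and any subset reduction will be reported.

Ungrafted, antibody-treated hosts will provide the myeloid baseline. The primary analysis will compare myeloid counts between treated recipients of the two genotypes.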